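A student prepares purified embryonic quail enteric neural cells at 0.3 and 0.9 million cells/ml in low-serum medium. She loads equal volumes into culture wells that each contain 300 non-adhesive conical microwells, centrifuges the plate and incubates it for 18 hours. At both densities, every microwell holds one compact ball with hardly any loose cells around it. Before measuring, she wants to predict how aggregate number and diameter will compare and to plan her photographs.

Question 1. When can a denser suspension of these cells give smaller aggregates, and does that apply here?

This is the expectation in freely rotating suspensions above roughly 0.5 million cells/ml, although the evidence comes from a single laboratory. The untested explanation is that many clusters start together, consume the free cells and fuse poorly because of their crest cell shells. Such an outcome requires the number of clusters to be free to rise. Her cells were spun into microwells, each of which produced one ball. The plate therefore sets the number, and the ordinary expectation that more cells make a bigger ball is appropriate.

Question 2. What number and diameter should she predict?

Both conditions give 300 aggregates per culture well. Cells per aggregate equal density times loaded volume times the fraction incorporated, divided by 300. Proliferation is negligible and incorporation appears almost complete, so the denser suspension puts three times as many cells in each ball. With similar packing, volume triples, and diameter rises by the cube root of three, or about 1.44 times. She needs no allowance for additional small aggregates.

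Question 3. How should she make and check the measurements?

She should photograph both conditions at the same age, choosing a calibrated objective that resolves the smaller, low-density balls while keeping the larger ones fully in view. She should select microwell positions and outline rules beforehand, then measure at least 50 aggregates per condition. The same number of fields will serve both, since the spacing is identical. Finally, she should calculate the ratio of mean diameters, repeat with independent cell preparations and compare the ratios with 1.44. A clear departure would be a reason to check her cell counts, viability, packing and whether the balls are really spherical.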